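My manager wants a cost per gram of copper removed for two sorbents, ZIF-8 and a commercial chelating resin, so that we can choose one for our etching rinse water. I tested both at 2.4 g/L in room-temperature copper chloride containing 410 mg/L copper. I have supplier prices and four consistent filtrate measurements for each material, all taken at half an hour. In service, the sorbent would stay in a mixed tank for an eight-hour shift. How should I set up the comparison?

Most people would first divide each price by the half-hour uptake, assuming that a full shift could only improve removal. That could make ZIF-8 look cheaper than it is. It can shed part of the copper it first captures, apparently as its weakly binding framework breaks down. For a solid that transforms, an early result is no guaranteed minimum, however consistent the replicates or generous the dose.

At about your loading, settled uptake may be a fifth to a quarter lower, raising the cost per gram removed by a quarter to a third. A strongly binding resin may lose nothing, so a close ranking could reverse. Evidence across laboratories is mixed, and you should measure the effect before putting it in a budget.

1. Run both materials in replicate, promptly filtering samples at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6, 8 and 24 hours.
2. Convert each reading using q = (C₀ − Cₜ)V/m. Here C₀ − Cₜ is the drop in dissolved copper in mg/L, V is the volume in litres, and m is the starting sorbent mass in grams.
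3. Graph dissolved copper before fitting anything. If it climbs from a minimum by more than the scatter, copper is being released, and pseudo-second-order parameters will be unreliable.
4. Identify equilibrium where several consecutive late readings match within error. Label any earlier maximum as transient uptake.
5. Examine the ZIF-8 by diffraction before and after exposure. Weigh and digest the spent solid to account for copper and zinc alongside the filtrate. A new phase means that a transformation product holds the copper.
6. Calculate cost per gram of copper as 1000P/q, where P is the price per gram of sorbent and q is the eight-hour uptake in mg/g.

Confirm the ranking in real rinse water before ordering, since its pH and salts may change the outcome.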